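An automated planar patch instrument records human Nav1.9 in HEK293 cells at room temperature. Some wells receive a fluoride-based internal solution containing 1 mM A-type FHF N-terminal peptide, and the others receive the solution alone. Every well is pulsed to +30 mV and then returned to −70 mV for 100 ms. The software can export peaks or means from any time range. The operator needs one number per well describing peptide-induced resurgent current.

Exporting the peak of the entire return step could assign resurgence to wells without peptide, and exporting peak minus final mean could hide it in wells that have it.

Both errors follow from how the signal forms. Channels still open at repolarization give a brief tail. Channels thought to be shedding peptide give resurgent current, which crests at around 2 ms and fades. With or without peptide, a sustained current then accumulates over tens of milliseconds, probably window current from channels recovering and reopening.

Let r be the resurgent amplitude just after the tail, s the small sustained contribution at that moment, and L its final level. An early reading gives r + s, which is close to r. A full-range search returns L whenever L is the largest current. Endpoint subtraction yields r − (L − s).

Therefore, overlay normalized peptide and control wells to verify the timing on this instrument. Lock the search range after control tails subside and before the slow climb. Export 100 × (leak-subtracted inward peak in that range)/(transient peak from a step near −30 mV), and keep L in its own column.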